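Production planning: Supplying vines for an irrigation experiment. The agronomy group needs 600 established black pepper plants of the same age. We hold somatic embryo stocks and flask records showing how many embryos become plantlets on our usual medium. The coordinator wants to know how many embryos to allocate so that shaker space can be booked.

1. Specify conversion in hormone-free liquid Schenk and Hildebrandt medium with 3% glucose replacing sucrose. The resulting thick taproots let almost every plantlet survive direct potting. Sucrose leaves weak roots, costing roughly half the plants even after a charcoal passage.
2. Pilot both sugars through hardening, using three or more flasks apiece, because the evidence is narrow and greenhouse losses may be higher.
3. Allocate 600 ÷ (conversion fraction × survival fraction) embryos, since flask records omit deaths in soil. Anticipate somewhat over 600 with glucose and more than twice that target with sucrose.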